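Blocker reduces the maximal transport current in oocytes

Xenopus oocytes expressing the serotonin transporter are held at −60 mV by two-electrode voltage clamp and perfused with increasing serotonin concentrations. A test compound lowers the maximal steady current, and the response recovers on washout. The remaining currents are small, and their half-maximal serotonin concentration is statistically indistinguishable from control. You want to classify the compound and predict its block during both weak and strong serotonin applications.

Why the curves are insufficient: Small currents give loose estimates of the half-maximal concentration, used here as KM, so a real decrease can pass unnoticed. Cycling transporters collect in the inward-facing state while awaiting their slow, potassium-bound return. A blocker favoring that state can look noncompetitive while its IC50 drops around threefold during strong applications.

What to do:

1. Start with the decisive test. Record full blocker titrations at one twentieth of KM, at KM and at five times KM in one oocyte batch. Use well-expressing cells, correct for leak and rundown, and let the block settle. Keep voltage and order of application the same as in the saturation recordings.

2. Express the shift as R = IC50(low)/IC50(high), with confidence limits. The landmarks are roughly 0.2 for competitive, 1 for pure noncompetitive and 20 for uncompetitive block. Intermediate ratios point to mixed binding.

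3. Predict other concentrations by fitting 1/IC50 = (1 − θ)/Kic + θ/Kiu, with θ = [S]/(KM + [S]). Kic applies at rest and Kiu at saturation. Neither is a state affinity without a cycle model.

4. If a fraction f of maximal current survives, KM should change by the factor f + (1 − f)Kiu/Kic. Limits spanning both this factor and 1 cannot separate the mechanisms. Limits excluding it call for checks of equilibration and perfusion protocols.

5. Test conformational preference in membranes by radioligand displacement. Replacing sodium with potassium should weaken an outward-preferring blocker and strengthen an uncompetitive one, while a mixed blocker may be unaffected.

6. Graph 1/bound radioligand against blocker at several serotonin levels. Parallel lines mean that blocker and serotonin exclude each other, which even uncompetitive block allows.

Until then, record "apparently noncompetitive, possibly severalfold more potent at high substrate." Few compounds underlie these expectations, and voltage or ion gradients can change the slowest step. Current is also an indirect measure of transport, so confirm important shifts with labeled uptake.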